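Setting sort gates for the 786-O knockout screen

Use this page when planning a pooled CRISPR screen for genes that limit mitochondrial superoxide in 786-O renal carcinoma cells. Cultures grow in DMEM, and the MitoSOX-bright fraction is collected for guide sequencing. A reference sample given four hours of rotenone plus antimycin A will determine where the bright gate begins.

1. Start with a glucose-free reference. Some renal carcinoma lines brighten strongly with these inhibitors only without glucose, while withdrawal alone adds little. A dim reference would misplace your gate.
2. Before sorting, test vehicle and inhibitors in both glucose-containing and glucose-free DMEM, since not every lab sees this pattern.
3. Exclude dead cells with a near-infrared viability dye, because starvation can kill within hours.
4. Compare medians within each medium to isolate the inhibitor effect. Set gates using normal medium if it gives clear separation, or the glucose-free reference if only that does.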